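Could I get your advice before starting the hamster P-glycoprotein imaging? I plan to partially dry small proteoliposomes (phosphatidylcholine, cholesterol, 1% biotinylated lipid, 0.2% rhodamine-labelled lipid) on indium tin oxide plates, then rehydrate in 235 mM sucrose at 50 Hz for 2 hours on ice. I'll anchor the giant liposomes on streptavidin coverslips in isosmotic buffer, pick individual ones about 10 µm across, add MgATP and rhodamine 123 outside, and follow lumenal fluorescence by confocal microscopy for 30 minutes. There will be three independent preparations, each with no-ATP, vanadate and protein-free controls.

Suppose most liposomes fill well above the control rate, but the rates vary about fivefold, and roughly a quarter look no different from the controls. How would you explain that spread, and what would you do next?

Let's imagine we concluded that the quiet quarter lacked working pumps, and were wrong. What could our controls have missed? They establish that filling needs active P-glycoprotein, but say nothing about how each liposome was built.

One possibility is nested bilayers. ATP reaches only the outer membrane, so dye would be pumped into the gap while the lumen stayed dim. To explain the result, about a quarter of our chosen liposomes would need an extra shell. Electroformation gives mostly unilamellar vesicles, and our labelled lipid exposes internal membranes or roughly doubled rim brightness. If we pick clean, uniform rims, this should account for only a few.

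Could size mislead us? Filling scales as 1/radius at fixed pump density, but diameters of 8 to 12 µm give only a 1.5-fold spread.

That leaves drying and rehydration. Protein clusters and distributes unevenly as the film fuses, some loses activity, and only pumps with their ATP sites outside contribute. Together, these can readily produce fivefold differences and leave some liposomes below detection.

So I'd attribute the spread mainly to differing densities of active, correctly oriented P-glycoprotein, with the quiet quarter carrying few or none. Next, we'd use fluorescently labelled protein in a separate, far-red channel, confirm that it retains ATPase activity, and plot radius-corrected, control-subtracted uptake against protein density, recording rim brightness too. We expect a positive correlation, with quiet liposomes mostly protein-poor. Protein-rich, single-bilayer ones that stay quiet would point to inactivation or orientation.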